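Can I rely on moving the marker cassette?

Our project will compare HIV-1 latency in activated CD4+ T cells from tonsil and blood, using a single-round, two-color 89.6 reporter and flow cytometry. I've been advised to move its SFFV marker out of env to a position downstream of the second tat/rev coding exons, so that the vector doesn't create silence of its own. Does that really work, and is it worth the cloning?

Best answer: Yes, it works for an 89.6 reporter whose cassette is depleting tat/rev RNA. A downstream design, which also shortens the intron and lacks Nef, shifts infected, activated primary T cells from mostly silent to mostly active. Combined tat/rev RNA rises above the parent's level, although rev RNA and Vpr stay lower. That makes it the right design to take into tonsil cells if your current one is deficient.

Labs differ on how much harm an intronic cassette does, so check yours before cloning. Transfect it next to the unmodified parent and run RT-qPCR for spliced tat and rev, pooled and individually, with gag as the reference. Counting silent cells alone won't separate a vector defect from real latency.

Moving the cassette doesn't remove the need to control dose, because more inoculum can reduce the latent fraction. Titrate in both tissues' cells, plot active fraction against total infection, and compare at matching infection levels.

If your RNA levels resemble the parent's, skip the cloning. If they are much lower, move the cassette, confirm that the RNA recovers, and use that version for both tonsil and blood.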